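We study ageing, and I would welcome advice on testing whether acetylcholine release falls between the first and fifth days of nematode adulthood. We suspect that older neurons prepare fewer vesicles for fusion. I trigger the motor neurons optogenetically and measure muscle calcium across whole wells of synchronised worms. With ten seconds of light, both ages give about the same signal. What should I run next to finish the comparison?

Extend the stimulation to about two minutes and compare how quickly the signals fall. Severe priming defects can leave peaks unchanged, probably because muscle becomes more excitable, so your matching responses do not show matching release. Correct for the light offset, divide each baseline-subtracted trace by its peak, and average the last 30 seconds. Lower values in older worms across three independent cohorts would indicate earlier fatigue. This reasoning comes from a few mutants and is unproven for ageing, so include a known priming mutant and confirm any difference electrophysiologically.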